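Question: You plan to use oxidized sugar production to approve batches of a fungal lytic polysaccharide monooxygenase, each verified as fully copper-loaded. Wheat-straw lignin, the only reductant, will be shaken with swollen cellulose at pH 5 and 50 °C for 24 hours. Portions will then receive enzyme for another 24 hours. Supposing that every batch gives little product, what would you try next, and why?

Model answer: Missing copper would be most people's first suspect, but loading has been verified.

What all the tests share is a reagent mixture that ages before use. Unless something halts them, reactions continue through such a period and can consume the property being relied on. The enzyme ACE2, for example, loses its purification tag while sitting in culture medium, probably by self-digestion, so well-made protein appears to be absent.

Here the vulnerable property is the slurry's ability to support oxidation. Soluble phenolics appear to relay the electrons, but a day's warm pre-incubation can nevertheless decrease product, even with all the liquid retained. Whether lignin or cellulose changes is unknown. Sound enzyme batches might therefore be rejected.

I would next add fresh lignin, cellulose and enzyme simultaneously, using 10 mg/mL lignin, 2% cellulose and 25 mg enzyme per gram of cellulose. I would avoid soaking and washing the lignin, since the remaining solid may support only traces. Because the effect varies among laboratories, I would repeat the original schedule alongside, in replicate, with no-enzyme and no-donor blanks and a 1 mM ascorbate reference. If the hold is responsible, fresh assembly should give larger blank-corrected peaks after the same 24 hours with enzyme.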